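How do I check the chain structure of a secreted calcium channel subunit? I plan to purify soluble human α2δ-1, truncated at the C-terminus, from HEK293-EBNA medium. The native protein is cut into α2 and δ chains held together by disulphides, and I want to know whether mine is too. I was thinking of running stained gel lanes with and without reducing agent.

Best answer: Those lanes will mislead you. This protein runs about 20 kDa lower when reduced, as though δ had left, yet it is mostly uncleaved. The reason for the shift is unknown.

Blot equally heated samples with and without DTT, probing for δ or a C-terminal tag, on a gel that retains 10–25 kDa products. Then compare reduced and unreduced intact masses by MALDI-TOF. Expect the main species to keep both its C-terminus and its mass. Call it cleaved only if reduction removes the C-terminus and the corresponding mass.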